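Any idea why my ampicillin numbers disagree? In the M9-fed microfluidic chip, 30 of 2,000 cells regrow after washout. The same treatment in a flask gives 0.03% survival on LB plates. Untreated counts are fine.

My best bet is that the LB plates are missing survivors. Your chip survivors (1.5%, fiftyfold higher) recover in liquid M9, while the flask survivors land on rich agar. Wall-damaged cells can die in that transfer, while untreated counts stay intact. Whether the nutrient shift or plating itself does the harm is uncertain.

To test this, count one treated, washed flask sample by most probable number in the chip's M9. Wash gently, since damaged cells are fragile. Make at least three tenfold dilution series (50 µL into 450 µL), far enough that the last wells stay clear, and incubate until no new wells turn turbid. Read the count from an MPN table and divide by a pretreatment count made the same way. Triplicates are good to about fivefold either way, enough for your gap.

Plate the same sample on LB and M9 agar, and count for three days. If the liquid count approaches 1.5%, use that method, or M9 agar if it agrees. Check each growth condition you compare, since unequal plating losses can exaggerate protection by slow growth.

If everything stays near 0.03%, the chip probably kills less effectively. Cells may be growing slowly or still lagging after loading, so check whether the 30 survivors were dividing before treatment, and load from the same exponential culture as the flask. Survivors clustered in crowded or poorly fed channels suggest weak drug delivery. Use fresh ampicillin and time its arrival with a dye, since tubing dead volume can alter exposure.

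Finally, follow those 30 for longer. Cells that elongate or divide twice and then lyse would never make colonies, so score only sustained division.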